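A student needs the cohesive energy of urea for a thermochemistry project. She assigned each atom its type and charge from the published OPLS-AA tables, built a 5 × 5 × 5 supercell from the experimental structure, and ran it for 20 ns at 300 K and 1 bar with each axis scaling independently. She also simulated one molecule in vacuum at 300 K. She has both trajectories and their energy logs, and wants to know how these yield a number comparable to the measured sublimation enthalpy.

The formula follows from what each log records. The vacuum run contains only the internal potential energy of one molecule. The crystal run contains the internal energies of N molecules plus all their interactions. Dividing by N and subtracting leaves the energy change for moving one molecule from the gas into the solid:

E(cohesive) = ⟨E(crystal)⟩/N − ⟨E(isolated molecule)⟩.

This subtraction knows nothing about order, which becomes a problem when urea's parameters come from LigParGen. That server calculates charges for each molecule, so its "OPLS-AA" is effectively a different force field. Its much stronger urea charges appear to collapse the crystal into a dense amorphous solid whose cohesive energy still looks reasonable.

This student took her charges from the tables by atom type. That model keeps urea's experimental packing at room temperature, so she has no generated charges to investigate and can use the runs she has.

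1. Discard the start of each run, until the energy and the crystal's cell lengths have settled. Take the customary look at the final frames while doing so.
2. Average the potential energy over the remainder, and estimate uncertainties from block averages.
3. Count the molecules. Two per cell in 125 cells gives N = 250.
4. Apply the formula, which gives a negative value for a bound solid.
5. Convert to an enthalpy. Classical kinetic energies cancel because both runs share a temperature. An ideal gas contributes pV = RT per mole, while the solid's pV is negligible. Therefore ΔH(sublimation) ≈ −E(cohesive) + RT, where RT is 2.5 kJ/mol at 300 K.
6. Compare the result with the experimental value of roughly 90 to 100 kJ/mol.

She should report the density alongside it. Fixed-charge urea models commonly overpack by something like 10 to 20%, and that alone would not undermine her comparison.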